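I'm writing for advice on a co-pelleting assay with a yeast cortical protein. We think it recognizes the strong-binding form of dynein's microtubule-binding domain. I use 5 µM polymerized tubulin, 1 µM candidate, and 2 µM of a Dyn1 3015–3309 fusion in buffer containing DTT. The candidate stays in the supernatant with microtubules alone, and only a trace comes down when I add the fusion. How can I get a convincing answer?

Most people would first add more fusion, but that only loads the microtubules with more of the wrong state. Your boundaries give the weak 89:82 stalk register, which can partly mask an interaction even at matched occupancy.

Make a graft instead, placing Dyn1 3097–3220 directly on the coiled coil of seryl-tRNA synthetase. The insert needs 23 outgoing-helix residues before the domain and 29 return-helix residues after it, without flexible linkers.

Should stalk contacts matter, trim four residues to obtain 3019–3309 (85:82), introduce K3077C/A3250C, and cross-link the cysteines. You must then drop the DTT, which would break the disulfide.

Run a microtubule titration before adding candidate. The graft's Kd should be around 1 µM, and your present protein's should be several times higher.

Afterward, vary the fusion at constant candidate and compare recruitment per bound fusion, with kinesin on the same scaffold as a negative control. Cross-check by fluorescence microscopy, where this readout was established. Before claiming state specificity, test the whole motor domain both without nucleotide and with ATP plus vanadate.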